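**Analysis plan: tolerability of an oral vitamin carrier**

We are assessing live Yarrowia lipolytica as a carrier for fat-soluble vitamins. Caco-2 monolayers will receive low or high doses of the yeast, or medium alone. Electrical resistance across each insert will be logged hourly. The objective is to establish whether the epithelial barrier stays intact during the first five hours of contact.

Live yeast will be present throughout a period when they can raise resistance nonspecifically and hide opening junctions, possibly by settling. Tolerability will therefore be judged by Lucifer Yellow flux. We will add 1 mg/mL apically at dosing and read basal fluorescence, F, hourly from zero through at least seven hours, since dye accumulates slowly. Leakage is defined as 100 × (treated F(t) − F(0)) / (control F(t) − F(0)) reliably exceeding 100, regardless of resistance. Evidence covers few species, so we will compare both curves for Yarrowia.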